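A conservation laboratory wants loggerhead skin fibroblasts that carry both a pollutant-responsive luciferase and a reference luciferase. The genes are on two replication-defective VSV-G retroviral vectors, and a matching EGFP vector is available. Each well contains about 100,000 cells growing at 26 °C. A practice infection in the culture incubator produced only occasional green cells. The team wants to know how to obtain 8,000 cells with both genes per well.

Work backwards from the target.

1. Each green cell records a successful delivery, so the green fraction estimates p, the chance of acquiring one vector at that dose.

2. If the two vectors act independently and equally well, a cell acquires both with probability p². The expected number is 100,000 × p².

3. Reaching 8,000 requires p² = 0.08, so p must be about 0.28. A hypothetical p of 0.07 would supply just 490 cells. Anything that depresses p is therefore especially costly.

4. The practice infection asked a mammalian vector to operate at 26 °C, where delivery is poor. Temperature-sensitive vector enzymes are a plausible but unproven reason. At 37 °C, reaching roughly a third of loggerhead fibroblasts is a reasonable hope, which would give about 11,000 cells with both genes.

5. Integrated genes stay in place after cooling, and these fibroblasts tolerate 12–20 hours at 37 °C. The warmth can thus be confined to delivery. Keeping the cells cool throughout gives up yield to avoid a stress they can withstand, while leaving them warm indefinitely has no support.

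To put this into practice, start with six-well cultures at about 40% confluence. Under biosafety level 2 containment, add 2 mL per well of a 1:1 mixture of pooled filtered supernatants and complete medium, containing 4–8 µg/mL polybrene. Leave the plate for 16 hours at 37 °C in humidified 5% CO₂. Replace the liquid with 2 mL of fresh medium and return it to 26 °C.

The benefit of warming is more certain than the figure of one third, which is thinly supported. Measure your own p in parallel EGFP wells at both temperatures, matching the dose of each individual vector, since pooling dilutes them. Count on day three and again between days five and seven, then square the later fraction. Finally, confirm both luciferase activities and check karyotype and morphology against untreated cells.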